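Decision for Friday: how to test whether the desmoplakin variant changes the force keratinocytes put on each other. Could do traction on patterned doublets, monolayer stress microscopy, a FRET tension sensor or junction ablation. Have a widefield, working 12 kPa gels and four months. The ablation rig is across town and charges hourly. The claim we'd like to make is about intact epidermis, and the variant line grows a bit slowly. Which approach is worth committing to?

Commit to monolayer stress microscopy on patterned islands. It uses your existing equipment, and a sheet with mature desmosomes is closer to epidermis than a doublet is.

1. Spend the first month establishing circular islands about 300 to 500 µm across, using PDMS stencils. Image whole islands, since average stress then follows from force balance even if the variant changes sheet stiffness.
2. Seed to confluence in low calcium, then switch to 1.2 to 1.8 mM for 24 to 48 hours. Match density and time in calcium, or slower growth could masquerade as a force phenotype. Measure before stratification.
3. Collect about 15 islands per line in each of four independent experiments, with a blebbistatin control and ideally an isogenic comparison.

Doublets are the fallback if the variant won't form even sheets. They give cell-cell force directly, but across immature junctions. FRET reports load on desmoplakin itself, but building and validating the lines could take all four months. Ablation works in stratified cultures, so book two late sessions for confirmation, remembering that recoil also depends on material properties.

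Word the claim as intercellular stress in keratinocyte sheets, since intact epidermis needs tissue or organotypic evidence. Add a dispase fragmentation assay early, because a desmoplakin variant can leave resting tension normal yet fail under load.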